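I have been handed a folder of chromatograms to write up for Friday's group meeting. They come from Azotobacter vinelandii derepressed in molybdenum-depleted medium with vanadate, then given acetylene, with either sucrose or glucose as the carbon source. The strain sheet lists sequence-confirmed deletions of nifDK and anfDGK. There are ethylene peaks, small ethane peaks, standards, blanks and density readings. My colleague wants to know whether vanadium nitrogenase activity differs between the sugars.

Peaks like these appear when any working nitrogenase in the cells reduces acetylene, so I need to consider which proteins could contribute. With Mo depleted and vanadate present, I would hesitate over a strain that retained NifDK. Mutants missing both alternative enzymes can accumulate that protein, perhaps with vanadium cofactor inside, and give parental amounts of both gases. Ethane would not settle the assignment in that case.

But nifDK is deleted here, and so is anfDGK. VnfDGK is the only candidate left, and I can read these traces as vanadium nitrogenase activity in the ordinary way. I have no reason to request NifDK blots or purification.

I'll use the standards to get nmol of each gas per vial and take off the blanks. Dividing ethylene by assay time, culture volume and OD600 will give comparable rates. Then I'll plot the independent cultures for each sugar and estimate the difference with a confidence interval. Wherever ethane is quantifiable, I'll list its ratio to ethylene alongside the rate.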